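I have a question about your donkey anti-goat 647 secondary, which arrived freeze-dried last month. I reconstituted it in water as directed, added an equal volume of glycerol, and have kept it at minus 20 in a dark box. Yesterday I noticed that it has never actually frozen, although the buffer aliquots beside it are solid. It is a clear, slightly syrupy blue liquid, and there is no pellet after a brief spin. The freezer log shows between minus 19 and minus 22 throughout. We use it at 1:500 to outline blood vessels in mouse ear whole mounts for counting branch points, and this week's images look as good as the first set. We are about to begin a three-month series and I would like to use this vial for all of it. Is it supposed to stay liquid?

Yes, it is supposed to stay liquid. Adding an equal volume of glycerol gives about 50%, which lowers the freezing point below the temperature of your freezer. That is the purpose of adding it, as the antibody stays cold without being damaged by repeated freezing and thawing. The blue colour is the dye and the syrupy texture is the glycerol. With a clear solution, no pellet and unchanged staining, your vial should be fine for the whole three months.

Keep it tightly capped in its dark box, and return it promptly after use. Spin it briefly before opening and pipette slowly, since glycerol clings to the tip. Make the working dilution fresh on the day. There is no need to move it to minus 80, where it would freeze.

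Before starting, check that you have enough. At 1:500 you need 1 microlitre for each 500 microlitres of staining solution, and I would allow about 20% extra for repeats and pipetting losses. The glycerol halved the stock concentration, so note in your protocol whether 1:500 refers to the glycerol stock, and carry on diluting exactly as you have been.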